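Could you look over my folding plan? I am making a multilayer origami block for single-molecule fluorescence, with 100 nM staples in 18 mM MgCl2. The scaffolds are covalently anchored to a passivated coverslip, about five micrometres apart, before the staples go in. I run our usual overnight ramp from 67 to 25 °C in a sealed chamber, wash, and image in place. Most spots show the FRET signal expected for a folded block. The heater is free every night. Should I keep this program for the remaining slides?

Yes, keep the overnight ramp. Long anneals become a concern when origami fold freely in solution. Folding may be over within a few hours, and the finished objects can then meet and apparently stick together while the mixture stays warm. In that setting, it pays to locate the folding window by light scattering and cool quickly once it has been passed.

Your scaffolds are anchored micrometres apart before folding begins. Each block is only tens of nanometres across and cannot reach a neighbour, so extra warm hours cannot turn the blocks into multimers. Your readout also indicates that the present program folds them, and the heater time costs you nothing.

Prepare the remaining slides at the same scaffold density, with the same staple and magnesium concentrations. Seal each chamber well against evaporation, run the ramp, and wash out free staples with magnesium-containing buffer. Include your usual FRET controls and record the folded fraction for each slide so that you notice any batch differences. There is no need to develop a new annealing program.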